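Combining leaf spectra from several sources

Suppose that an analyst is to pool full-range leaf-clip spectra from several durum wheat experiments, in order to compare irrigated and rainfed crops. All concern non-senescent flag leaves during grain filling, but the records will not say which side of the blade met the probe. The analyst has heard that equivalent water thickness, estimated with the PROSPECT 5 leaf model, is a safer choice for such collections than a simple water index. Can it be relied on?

The missing record of leaf face is what matters in this collection. The lower face of a durum flag leaf reflects less near 1600 nm under both water regimes, and in irrigated plants it also reflects more in the near-infrared (NIR). Either difference raises (NIR − R1600)/(NIR + R1600), where R is reflectance. The lower face therefore reads wetter, even though the upper is the darker in the strong water bands near 1400 and 1900 nm. Differences in structure or composition between the faces may be responsible. An experiment scanned mostly from below can thus seem better watered than one scanned from above.

For this material, equivalent water thickness is a dependable way to make the comparison. It separates irrigated from rainfed plants and shows no detectable difference between faces. Proceed as follows.

First, ask each contributor which face was used, and keep any scans of known face in separate groups. A 1600 nm index remains a sensitive measure within a group that shares one face.

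Second, fit PROSPECT 5 to each spectrum, adjusting its structure, pigment, dry matter and water parameters until modelled and measured reflectance agree as closely as possible. The fitted water parameter is equivalent water thickness, or water per unit leaf area.

Third, where comparable plants are available, scan both faces of about 20 leaves from each of the wettest and driest treatments. For both the index and the fitted estimate, compare the paired face difference with the treatment difference, and do not mix faces on a measure for which it is a meaningful fraction. This step must come first if other species, leaf positions or growth stages join the collection, since the faces may not agree there.

Fourth, if absolute water contents are wanted, check a subset of freshly scanned leaves against (fresh mass − dry mass)/area. Two faces can agree on a value that is wrong.

The analyst needs only a comparison of regimes, and should make it with equivalent water thickness throughout.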